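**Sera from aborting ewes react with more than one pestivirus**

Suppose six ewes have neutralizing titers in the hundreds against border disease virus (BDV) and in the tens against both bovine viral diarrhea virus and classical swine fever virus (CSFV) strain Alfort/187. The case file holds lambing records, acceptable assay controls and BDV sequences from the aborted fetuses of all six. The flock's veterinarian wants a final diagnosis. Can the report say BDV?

**Cause.** Pestiviruses share antigens, so antibodies raised against one often neutralize others, and a single infection produces several titers. The highest is usually taken to mark the infecting virus.

**When the ranking misleads.** Pregnant ewes bled about six weeks after experimental infection with the Italian ovine pestivirus, a relative of CSFV, also generally neutralize BDV better than genotype 1 CSFV such as Alfort/187. Their far stronger reaction with genotype 2 goes unseen in a panel like this one. An unidentified infection therefore calls for a genotype 2 strain, such as Diepholz, and ideally the ovine virus in the first round. That reveals a CSFV-related infection without reliably distinguishing the ovine virus from CSFV.

**Check.** Look for an identification that is independent of the titers. Here, BDV sequences come from the fetuses of the very ewes tested. The diagnosis rests on those sequences, and the serology simply agrees with them.

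**Action.** No additional strains are needed. Report BDV, cite the fetal sequences as the basis and list the titers as supporting findings.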